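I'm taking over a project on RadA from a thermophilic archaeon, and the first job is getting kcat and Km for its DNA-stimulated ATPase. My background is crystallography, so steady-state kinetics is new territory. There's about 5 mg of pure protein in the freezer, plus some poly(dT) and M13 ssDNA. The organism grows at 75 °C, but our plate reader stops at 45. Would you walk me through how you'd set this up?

I'd run stopped reactions in a thermocycler at 70 to 75 °C and measure phosphate with malachite green at room temperature. The usual PK/LDH coupling enzymes won't survive that heat.

1. Start with 25 mM HEPES (pH 7.5 at assay temperature), 10 mM MgCl2, 50 mM KCl, 1 mM DTT, 1 µM RadA and 30 µM poly(dT), counted as nucleotides. Desalt the protein if it's stored in phosphate.
2. Preheat for five minutes with the heated lid on, then add ATP to 1 mM. Quench five aliquots over 20 minutes into cold, excess EDTA.
3. Read near 630 nm against phosphate standards in matching buffer, diluting as needed. Keep development time constant, because ATP hydrolyses in the acidic reagent.
4. Titrate poly(dT) from 1 to 60 nucleotides per monomer and use the ratio giving the highest rate. RadA may simply plateau, but include the low ratios, since its human relative RAD51 can slow down with excess DNA. Check that doubling RadA at your chosen ratio doubles the rate. Save M13 for comparison later.
5. Run eight to ten ATP concentrations from 10 µM to 2 mM in triplicate, adjusting times to keep conversion below about 10%. Subtract a no-enzyme time course at each concentration, and include a no-DNA control.
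6. Fit initial rates to Michaelis-Menten by nonlinear regression, or the Hill equation if sigmoidal. Divide Vmax by RadA monomer concentration for kcat.

Your 5 mg covers over a thousand 100 µL reactions. If Km proves too low for malachite green, switch to radiolabelled ATP and TLC.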